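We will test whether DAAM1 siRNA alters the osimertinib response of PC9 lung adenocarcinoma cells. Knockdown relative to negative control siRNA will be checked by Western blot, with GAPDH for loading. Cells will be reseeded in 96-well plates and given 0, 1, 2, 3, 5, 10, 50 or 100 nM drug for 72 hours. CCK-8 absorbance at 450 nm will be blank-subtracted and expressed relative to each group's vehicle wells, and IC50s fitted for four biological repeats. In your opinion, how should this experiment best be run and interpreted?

My first thought is that losing DAAM1, an actin regulator, might reduce attachment or growth by itself. Would I mistake that for sensitisation? The cells are reseeded after transfection, and each group is divided by its own vehicle wells. If knockdown lowers the signal by 30% at every dose, that factor cancels and the IC50 stays put. A large change in doubling time could still distort a 72-hour curve, but slower growth usually makes cells look less sensitive, and it would show in the raw vehicle readings. Unless those wells are badly depleted, I don't see poor health explaining a lower IC50.

Next I wonder whether the doses bracket the response. PC9 carries an EGFR exon 19 deletion, and I'd expect an IC50 of roughly a few to twenty nanomolar. The series covers that, with 50 and 100 nM defining the lower plateau. A point near 20 nM would sharpen the fit if the midpoint lands above 10 nM, but that is only a refinement.

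So I'd run it essentially as planned. I'd reseed equal viable numbers about 24 hours after transfection, at roughly 2,000 to 3,000 cells per well, keep DMSO constant, and read CCK-8 while vehicle wells are subconfluent and the signal is linear. I'd blot parallel cells around dosing and at the endpoint. Then I'd fit each biological repeat separately, leaving the lower plateau free, and compare the four paired log IC50s, reporting their fold change alongside the curves and raw vehicle signals.

With knockdown confirmed, I'd read a consistently lower IC50 as DAAM1 siRNA sensitising PC9 cells to osimertinib, a higher one as reduced sensitivity, and overlapping curves as no detectable effect at that depth of depletion. A second siRNA or rescue would then tie any shift specifically to DAAM1.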